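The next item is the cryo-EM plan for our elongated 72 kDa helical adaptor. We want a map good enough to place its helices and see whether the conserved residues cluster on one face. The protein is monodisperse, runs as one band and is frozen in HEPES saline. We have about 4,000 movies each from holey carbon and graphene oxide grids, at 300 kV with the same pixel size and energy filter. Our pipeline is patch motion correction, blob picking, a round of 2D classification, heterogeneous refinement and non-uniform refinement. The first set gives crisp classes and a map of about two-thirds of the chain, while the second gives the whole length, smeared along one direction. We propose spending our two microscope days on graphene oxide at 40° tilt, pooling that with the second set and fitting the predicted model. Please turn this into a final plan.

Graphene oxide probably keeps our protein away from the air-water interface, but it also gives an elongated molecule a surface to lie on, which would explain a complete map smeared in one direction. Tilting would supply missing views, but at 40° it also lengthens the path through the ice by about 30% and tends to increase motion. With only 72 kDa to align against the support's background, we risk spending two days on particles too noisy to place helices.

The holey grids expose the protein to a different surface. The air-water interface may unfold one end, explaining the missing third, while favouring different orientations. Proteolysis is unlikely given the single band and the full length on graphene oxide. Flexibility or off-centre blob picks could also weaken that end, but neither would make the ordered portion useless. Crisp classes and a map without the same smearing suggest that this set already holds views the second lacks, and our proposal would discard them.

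Before combining anything, we should ask whether the damage reaches every molecule or merely most of them. Encounters with the interface vary, so some particles may have frozen intact. Crisp majority classes would not exclude that, because rare views tend to be absorbed or rejected in one round of classification. Pooling everything would swamp the last third with particles that lack it.

We will therefore reopen all the holey carbon picks, including the rejects, set aside the large truncated classes and reclassify the remainder in 2D, repeatedly and with more classes. Those showing secondary structure along the full length will be merged with the graphene oxide set if they fill its missing directions. Their yield per movie will tell us how much more untilted holey grid data to collect during our two days.

Such a minority may not exist, or may repeat the views we have, in which case we will run a short tilted trial. Either way, we will require separate helices throughout before mapping the conserved residues.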